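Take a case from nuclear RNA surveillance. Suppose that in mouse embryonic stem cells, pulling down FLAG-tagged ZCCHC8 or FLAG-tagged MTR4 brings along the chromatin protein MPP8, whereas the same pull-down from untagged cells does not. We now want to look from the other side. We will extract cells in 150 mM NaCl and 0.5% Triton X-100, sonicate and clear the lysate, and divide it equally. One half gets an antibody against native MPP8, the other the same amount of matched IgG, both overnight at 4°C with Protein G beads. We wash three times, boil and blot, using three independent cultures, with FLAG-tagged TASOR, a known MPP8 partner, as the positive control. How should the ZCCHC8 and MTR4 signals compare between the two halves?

Your blot will report antibody binding to whatever boils off the beads, including the precipitating antibody. Its heavy and light chains run near 50 and 25 kDa, well below ZCCHC8 and MTR4 at roughly 80 to 120 kDa, so they should not mimic either protein in a properly reduced sample. Without any association, both halves would show similarly faint background.

The MPP8 antibody could hide a real association by competing for the binding surface. That would require its epitope to overlap the contact, and nothing here suggests it does. Recovering TASOR will confirm that you have captured MPP8 in its usual complex.

RNA or chromatin could also bridge the proteins, since no nuclease is included. That matters if you want to claim a protein contact, for which you would add a Benzonase comparison. It does not change this prediction, because a bridged complex can be pulled down from either end.

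Expect both ZCCHC8 and MTR4 to be clearly enriched in the anti-MPP8 half, with little or none in the IgG half. They will probably represent a smaller fraction of input than TASOR, since much of each protein works elsewhere. That result would confirm the association reciprocally.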